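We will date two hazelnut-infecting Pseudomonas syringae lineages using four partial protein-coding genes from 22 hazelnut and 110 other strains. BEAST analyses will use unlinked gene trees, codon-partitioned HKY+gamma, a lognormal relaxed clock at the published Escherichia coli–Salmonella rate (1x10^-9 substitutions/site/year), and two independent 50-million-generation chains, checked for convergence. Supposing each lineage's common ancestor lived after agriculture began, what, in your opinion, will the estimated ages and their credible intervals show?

It helps to work out how often this clock ticks. Assuming roughly 500 bases per fragment, you have about 2,000 sites. At your rate, a line of descent gains about 0.02 substitutions across all four genes in 10,000 years, or one every 500,000 years. Unlinking the trees accommodates different gene histories, but it also leaves each age resting on one fragment, which ticks about once every two million years.

If that rate is right, a post-agricultural lineage will be essentially invariant. BEAST won't read identical sequences as an age near zero, because they are also compatible with hundreds of thousands of years of separation. The tree prior, scaled largely by the deep diversity among your other 110 strains, will fill the gap. Codon partitions and gamma rates add no time information, the relaxed clock adds uncertainty, and converged chains only show that you have sampled the same posterior twice.

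The borrowed rate is the other problem. It is a long-term average, whereas bacterial rates over decades to millennia are often roughly 100 to 1,000 times higher. A 2,000-year-old lineage evolving 100 times faster would carry the divergence you assign to 200,000 years. Recombination within a fragment could inflate this further, although the problem is already large enough without it.

I expect ages of roughly hundreds of thousands to millions of years, even though the true ancestors are recent. The credible intervals will be broad, often spanning an order of magnitude, and will differ among genes. Most will probably lie wholly before agriculture, although an invariant locus may have a lower bound approaching it. That would not be evidence that the lineages predate farming, because the intervals omit the calibration error. To test that question, use recombination-filtered whole genomes with isolation dates, check for temporal signal, and show how the ages change across plausible rates.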